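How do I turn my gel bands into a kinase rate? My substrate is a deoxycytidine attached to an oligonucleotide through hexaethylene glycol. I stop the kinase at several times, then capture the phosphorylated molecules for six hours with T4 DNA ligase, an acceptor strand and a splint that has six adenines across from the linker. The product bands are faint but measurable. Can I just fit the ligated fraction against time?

That fit would make your kinase look far too slow, because this splint probably misses most phosphorylated molecules. Unpaired bases must fit within the linker's reach or loop out. Your linker typically spans 19 Å, while six stacked adenines span about 29 Å and resist looping. Six thymidines should capture tens of times more, and two thymidines, which match the span, are best. The looping explanation is inferred, so check capture with fully phosphorylated substrate. Repeat with two thymidines, divide each ligated fraction by that standard's ligated fraction, and then fit.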